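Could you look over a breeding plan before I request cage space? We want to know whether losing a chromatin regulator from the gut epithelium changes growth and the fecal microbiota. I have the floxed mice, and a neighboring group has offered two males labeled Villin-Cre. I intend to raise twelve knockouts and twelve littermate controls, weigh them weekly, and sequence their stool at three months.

Find out which allele those males carry before accepting them. Villin-Cre lines differ in how many crypts they miss, and the leftover normal epithelium can probably absorb and secrete enough to hide your phenotype. With floxed Lsd1, the constitutive Robine line, Tg(Vil1-cre)20Syr, spares roughly 10-40% of the epithelium and mice look well. Complete deletion with JAX 021504 brings poor weight gain and diarrhea. I would start with that stock.

Cross the driver to fl/fl mice, then cross Cre-positive fl/+ offspring to fl/fl. Before expanding, stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for your protein, with stroma as the positive control. PCR cannot show that deletion is complete. For each segment and mouse, divide positive crypts by crypts scored. Breed the cohort only if that fraction is near zero, and switch drivers if patches recur. Weigh from two weeks of age and stain again at harvest.

Results differ among labs, and compensation is an inference from one gene, so let staining of your own cross decide.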